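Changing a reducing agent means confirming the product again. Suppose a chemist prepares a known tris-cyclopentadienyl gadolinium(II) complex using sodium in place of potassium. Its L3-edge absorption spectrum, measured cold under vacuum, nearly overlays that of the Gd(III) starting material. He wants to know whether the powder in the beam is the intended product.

Near overlap is expected, because the added 5d electron barely shifts the peak. Measure product, precursor and a 1:1 mixture identically, then take second derivatives of the normalized spectra with the same grid and light smoothing. The precursor shows an extra minimum 2–3 eV below its absorption maximum, and the mixture shows it more weakly. If both do so at comparable noise and the product lacks it, the product is predominantly divalent. A residual minimum indicates Gd(III). This check is qualitative, so stating purity requires a series of mixtures.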